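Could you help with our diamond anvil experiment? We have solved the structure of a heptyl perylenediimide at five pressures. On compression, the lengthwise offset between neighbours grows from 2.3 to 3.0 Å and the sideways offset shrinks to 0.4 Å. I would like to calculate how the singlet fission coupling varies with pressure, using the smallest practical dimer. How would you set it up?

Compression may be sliding your chains over the neighbouring π core, so inspect each structure whole. Those contacts can strengthen or weaken the coupling by up to roughly a factor of two, with no warning from monomer excitation energies. Hydrogen or methyl ends would miss them and could put your maximum at the wrong pressure. Use at least ethyl throughout, following each structure's chain orientation and stacking. This guidance comes from limited calculations, so wherever contacts appear, compare with intact heptyl and add carbons until the couplings match. Trust only pressure trends well beyond the residual mismatch.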